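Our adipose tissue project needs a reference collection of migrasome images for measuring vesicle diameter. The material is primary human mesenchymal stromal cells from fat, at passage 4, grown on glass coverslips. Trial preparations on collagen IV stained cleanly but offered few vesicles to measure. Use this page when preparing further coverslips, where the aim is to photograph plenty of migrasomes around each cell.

1. Try poly-L-lysine at 5 µg/cm² first. Marrow stromal cells form migrasomes even without travelling, by retracting their edges, and tend to carry more on this coating than on matrix proteins, probably through firmer anchoring.
2. Prepare fibronectin and collagen IV coverslips at the same dose, because the evidence is thin and adipose cells may differ.
3. Fix at 24 hours and inspect whole perimeters, since fibres can encircle stationary cells.
4. Keep the coating with the highest median count per cell across three independent experiments, since one preparation can mislead.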